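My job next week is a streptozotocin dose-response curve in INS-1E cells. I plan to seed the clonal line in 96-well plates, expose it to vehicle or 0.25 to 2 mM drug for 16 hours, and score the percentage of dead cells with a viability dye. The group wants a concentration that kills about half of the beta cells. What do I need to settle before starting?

Can I call every dead cell a beta cell? With intact mouse islets I couldn't. There, 16 hours of 1 mM streptozotocin reduces beta cells selectively, but 1.5 mM kills nearly everything, so I would need separate counts of living beta and non-beta cells.

INS-1E is a clonal beta-cell line, though, and my wells hold no other cell type to confuse the reading. The dye alone answers the question. I'll dissolve the drug just before use, include floating cells, compare with vehicle, and read the half-killing concentration off the curve.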